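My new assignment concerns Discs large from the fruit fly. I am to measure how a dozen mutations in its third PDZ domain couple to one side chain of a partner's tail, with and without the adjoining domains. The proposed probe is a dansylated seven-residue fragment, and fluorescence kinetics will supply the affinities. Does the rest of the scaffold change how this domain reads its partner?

Seven residues alone could give me an answer peculiar to that probe. In PSD-95 PDZ3, isolated and multidomain couplings have largely opposite signs with short dansylated CRIPT, yet become weaker and more alike with a native extension. That is known for one domain, ligand, dye and substitution, so in the fly protein it is something to check.

I'll add a version with about fifteen native residues, choose a substitution measurable at both lengths, and repeat every cycle in both constructs. For each peptide, I'll subtract isolated from multidomain couplings, propagating errors and replicating several whole cycles.

Is this sure to work? No. It can expose dependence on the peptide, but it cannot tell me which map applies in a fly. Nor can it separate the added residues from the dye's new position, which remains unsettled for CRIPT too. Agreement would cover only the ligands I tested.

It still tests the very claim we hope to make. I'll budget double the measurements and credit the adjoining domains only with differences that hold at both lengths.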